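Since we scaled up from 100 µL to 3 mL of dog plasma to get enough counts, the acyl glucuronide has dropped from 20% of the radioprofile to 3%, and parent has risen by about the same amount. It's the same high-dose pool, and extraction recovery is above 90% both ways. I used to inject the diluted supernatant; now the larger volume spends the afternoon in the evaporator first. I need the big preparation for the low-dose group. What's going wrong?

The acyl glucuronide is almost certainly hydrolyzing back to parent during the afternoon in the evaporator. As solvent leaves, it sits in a warm, watery extract whose pH can rise as carbon dioxide escapes. Recovery stays high because the label is still there. A less likely contributor is hydrolysis before extraction, since 3 mL takes longer to thaw and process.

To locate the loss, prepare fresh high-dose supernatant at the large scale. Inject some immediately after dilution, and evaporate the rest as two portions, one acidified and one as usual. If the immediate injection shows 20%, evaporation is responsible. If it is already low, repeat the 100 µL method to distinguish handling from deterioration of the pool.

For the large preparation, I would do the following:

1. Thaw on ice and promptly bring the plasma to pH 3 to 4 with citric or formic acid, checking the amount on blank plasma. This slows both hydrolysis and acyl migration.
2. Precipitate with three volumes of cold acetonitrile containing 0.5 to 1% formic acid, and centrifuge cold. Avoid methanol, which can form the methyl ester.
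3. Split the supernatant among several tubes and evaporate at 25 °C or below, ideally within an hour, stopping before dryness.
4. Make up in acidic mobile phase with enough acetonitrile to dissolve parent, check recovery, and inject promptly from a 4 °C autosampler.

If that is still too slow, load diluted, acidified plasma onto polymeric reversed-phase SPE and elute with 1 to 2 mL of acidified acetonitrile, leaving much less to evaporate. Alternatively, inject more diluted supernatant and count fractions offline, which may remove the need to concentrate.

Before using the low-dose samples, dilute high-dose plasma to 3 mL with blank dog plasma and run the whole procedure. You should get about 20% glucuronide again, including any migration isomers. Profiles already obtained with the long evaporation overstate parent and should be repeated from fresh plasma.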